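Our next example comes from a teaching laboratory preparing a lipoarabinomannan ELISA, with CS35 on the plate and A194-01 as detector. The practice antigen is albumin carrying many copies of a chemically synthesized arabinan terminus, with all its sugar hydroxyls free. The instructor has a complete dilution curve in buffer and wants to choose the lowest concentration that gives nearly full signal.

Ordinarily you titrate the antigen as supplied, which can understate this pair's sensitivity when the material comes from mycobacteria. There, succinate and other esters probably conceal arabinan termini, and mild base can lower the saturating concentration nearly tenfold. But look at our antigen. Its sugars are synthetic and their hydroxyls are free, so there are no masking esters to remove. The ordinary approach is right. Fit a four-parameter logistic curve, choose the lowest concentration near the upper plateau, and confirm it in replicate wells using the untreated conjugate.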